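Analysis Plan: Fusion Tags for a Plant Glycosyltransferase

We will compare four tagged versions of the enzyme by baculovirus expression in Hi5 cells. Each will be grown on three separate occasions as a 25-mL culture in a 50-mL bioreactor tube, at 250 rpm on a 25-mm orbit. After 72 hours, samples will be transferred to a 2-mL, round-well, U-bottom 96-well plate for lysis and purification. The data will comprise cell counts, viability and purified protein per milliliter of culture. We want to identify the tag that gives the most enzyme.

Keep the planned 250 rpm and compare the yields directly, treating each occasion as a block. Shaking speed becomes a concern when Hi5 or swollen, infected Sf9 are cultured in round-well, U-bottom deep-well plates, where they can settle below 1,200 rpm on a 3-mm orbit. Our cells will grow in bioreactor tubes, and 25-mL Hi5 expression cultures do well in those tubes at the planned speed and orbit. The plate receives them only after harvest.

The analysis will follow these steps.

1. On each occasion, seed all four tubes from one cell suspension, infect at the same multiplicity, and assign rack positions at random.
2. Record cell count and viability at harvest. Purify equal culture volumes, with two plate wells per tube.
3. Measure the full-length product against a standard curve. Convert mass to moles so that a heavier tag does not gain an artificial advantage.
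4. Average the two purification wells. The tube is the experimental unit, giving three independent values for each tag.
5. Exclude a culture only for a recorded technical failure, such as contamination or omitted virus. A low yield alone is not grounds for exclusion.
6. Plot the yields by tag and occasion. Fit log yield with tag and occasion as factors, and inspect the residuals. Report any tag with no detectable product separately.
7. Report the pairwise yield ratios with Tukey-adjusted 95% confidence intervals, and list counts and viability alongside them.

We will advance the tag with the highest molar yield. If the leading tags cannot be distinguished, we will take the one with the cleaner eluate and produce it under the same tube conditions.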